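Can a brain seem less excitable just because you watched less of it? In calcium imaging, regression estimates of how strongly activity propagates run low when few neurons are followed through slow frames. Better-sampled animals therefore seem to propagate more. Any score with a second input can separate groups that differ only in that input.

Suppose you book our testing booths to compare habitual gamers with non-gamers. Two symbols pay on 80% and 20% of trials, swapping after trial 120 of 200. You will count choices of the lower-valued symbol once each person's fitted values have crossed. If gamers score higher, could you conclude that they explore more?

Your count also has a second input, and whichever group has more of it will seem to lead. Here habit corresponds to neuron number: gamers who merely repeat themselves more would look adventurous.

After reversal, the lower-valued symbol is usually the old favourite. Waiting for the crossover doesn't help, because habit can outlast value relearning by dozens of trials. We recommend also scoring the plateau before the swap, and reporting later choices towards and away from the favourite separately, with both denominators. Greater randomness should raise scores in both phases. An excess confined to the old favourite afterwards suggests habit or slow relearning, and would not support your claim.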